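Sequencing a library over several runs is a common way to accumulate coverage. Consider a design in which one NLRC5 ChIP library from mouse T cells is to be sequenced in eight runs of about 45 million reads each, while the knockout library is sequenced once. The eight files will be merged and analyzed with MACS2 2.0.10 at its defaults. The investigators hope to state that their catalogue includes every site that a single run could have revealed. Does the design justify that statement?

It does not. The caller receives one library of about 360 million reads, however many runs produced them. At that depth, against a much shallower knockout, this version reports only about half as many NLRC5 peaks as it does from random subsets of 30 million. Some of the omitted sites are true targets. A merged file contains all the reads of its parts, but its peak list need not contain all their peaks.

The statement therefore requires a direct comparison. Five random samples of 30 million reads are taken from the merged file. These and the merged file itself are called against the same knockout, with defaults at q = 0.05. The analyst then identifies locations that recur among the samples but have no peak in the merged call.

Such locations are verified with a biological replicate or ChIP-qPCR against the knockout. Another sequencing run cannot serve, because it carries the same library artifacts.

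When verified sites are missing, the catalogue should be built from the samples. When the merged call includes every recurring peak, it should be retained.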